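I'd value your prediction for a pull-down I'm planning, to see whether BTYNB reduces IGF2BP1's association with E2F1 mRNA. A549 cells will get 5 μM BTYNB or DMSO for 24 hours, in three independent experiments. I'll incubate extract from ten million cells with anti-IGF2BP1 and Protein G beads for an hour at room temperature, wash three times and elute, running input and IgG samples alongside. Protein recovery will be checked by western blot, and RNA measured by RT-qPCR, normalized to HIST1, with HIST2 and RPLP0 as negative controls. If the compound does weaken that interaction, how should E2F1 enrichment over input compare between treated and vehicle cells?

Let's start with what a native pull-down relies on, which is that complexes formed in the cell survive extraction and washing. IGF2BP1 suits this well, because its multiple RNA-binding domains form relatively stable complexes. We then compare E2F1 in each pellet with its own input, which accounts for any fall in E2F1 abundance during treatment, while the western checks that we recovered comparable protein.

Our particular complication is that the difference is imposed by a small molecule. Lysis dilutes BTYNB, so freed IGF2BP1 could rebind E2F1 during the hour at room temperature. To erase the effect, though, binding would have to recover almost completely. We have also diluted both partners, by very roughly fiftyfold, and E2F1 must compete with many other transcripts for the freed protein. Some narrowing of the difference is plausible, but I would not expect a full reset. Keeping 5 μM BTYNB in the treated lysis and binding buffers, with matched DMSO for controls, is a cheap precaution.

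We should also look at the normalizer, since the method assumes it represents steady background. Replication-dependent histone transcripts follow S phase, which BTYNB may reduce. However, a fall in HIST1 should affect input and nonspecific carryover proportionally, so it largely cancels when we normalize both fractions. HIST2 may move with it, making RPLP0 the more independent check. These histone RNAs also lack poly(A) tails, so we need random or gene-specific priming.

So we should expect lower E2F1 enrichment over input in BTYNB-treated cells than in DMSO-treated cells, probably a partial reduction that remains above IgG. IGF2BP1 recovery should be comparable, with HIST2 and RPLP0 staying near background in both conditions. That pattern would support reduced association of IGF2BP1 with E2F1 mRNA.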